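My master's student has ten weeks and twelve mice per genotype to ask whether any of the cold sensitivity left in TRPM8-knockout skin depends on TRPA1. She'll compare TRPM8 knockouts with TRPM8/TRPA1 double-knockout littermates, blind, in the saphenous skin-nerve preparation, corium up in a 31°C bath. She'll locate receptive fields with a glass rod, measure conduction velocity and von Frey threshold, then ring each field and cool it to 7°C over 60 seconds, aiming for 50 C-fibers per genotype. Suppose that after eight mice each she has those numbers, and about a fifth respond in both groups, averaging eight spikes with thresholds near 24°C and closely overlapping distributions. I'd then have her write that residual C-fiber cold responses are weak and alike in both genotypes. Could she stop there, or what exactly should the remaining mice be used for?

The stimulus seems adequate, since cooling to 7°C goes well below the roughly 17°C usually associated with TRPA1 activation. Blinded littermates take care of the main concerns about background and scoring, and thresholds near 24°C in the double knockouts would show that some cooling responses need neither channel. For the fibers she sampled, your description would be reasonable.

Would more of the same help? With about ten responders among 50 fibers per group, the 95% interval on the difference in prevalence is roughly 16 percentage points either way, even ignoring clustering by mouse. Reaching 75 fibers would narrow that only to about 13. She couldn't claim strict equivalence with either sample, so that is a modest return on the remaining animals.

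What matters more is how a fiber gets into the sample. Every receptive field is found with a glass rod, so every fiber she cools is mechanically sensitive. Cold-sensitive C-fibers with little or no mechanical sensitivity are excluded, and in normal skin these include the most vigorous cold responders. Many depend on TRPM8 and may be silent in both genotypes, but her search cannot establish that. If some remain active through TRPA1, she could get exactly these weak, overlapping responses while missing the difference she set out to find. Matching von Frey thresholds would not resolve it, because those also come only from fibers the rod found.

So I wouldn't stop. Use the remaining four mice per genotype, still blind, to look for mechanically insensitive cold fibers. She should count the C units in each filament by electrical stimulation of the nerve, so that finding no responders has a denominator, then locate fields with a brief cold stimulus. After rewarming, she can run the same ramp and test mechanical sensitivity last. Report these units separately, and word the existing result as no detected difference among mechanosensitive C-fibers. I'm confident that the sampling gap is real, but whether it hides a TRPA1 contribution is open, and four mice each will reveal only a large one.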